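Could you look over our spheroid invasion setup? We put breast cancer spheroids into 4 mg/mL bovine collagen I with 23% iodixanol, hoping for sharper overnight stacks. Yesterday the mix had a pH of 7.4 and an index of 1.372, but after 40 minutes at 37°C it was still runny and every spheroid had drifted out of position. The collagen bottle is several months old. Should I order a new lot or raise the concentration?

Hold off on both, because the likely culprit is the iodixanol. It stops collagen molecules from building fibrils at levels as low as 3%, and you have nearly eight times that. Expect a fresh lot to behave the same way. The protein is not denatured and can gel again after dialysis.

Start with three cell-free wells from your present bottle. Leave one untreated, premix one as you did yesterday, and soak the third in iodixanol after it sets. Judge them by tilting, since index matching makes even a solid gel look clearer. If only the premixed well runs, your bottle is fine. Keep the soaked well overnight, as the stability of existing fibrils in iodixanol has not been established.

If it holds, suspend the spheroids in plain medium, mix them into cold neutralized collagen and cast about 1 mm deep. Give this 30–60 minutes in the incubator to solidify. Next, cover it with isotonic 23% iodixanol medium and make two or three changes at roughly hourly intervals. Leave the last on for acquisition, and verify viability and spreading.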